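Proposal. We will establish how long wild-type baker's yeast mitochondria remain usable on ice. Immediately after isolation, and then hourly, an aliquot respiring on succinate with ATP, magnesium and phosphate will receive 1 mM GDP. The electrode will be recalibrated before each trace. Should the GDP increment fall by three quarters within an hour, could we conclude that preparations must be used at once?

Review. Electrode drift is the obvious objection, but your recalibration answers it. My concern is that the whole series is judged against its opening measurement. If that measurement includes something that happens only once, settling to a steady state will look like decay.

In these mitochondria, GDP can stimulate respiration about 2.3-fold initially and about 1.25-fold afterwards, with the smaller response lasting over five hours. That removes about four fifths of the increment, so your result could condemn usable material.

Please report the first GDP trace separately. From 15–30 minutes later, repeat traces until two consecutive baseline-subtracted responses agree within your normal repeatability, and measure storage losses against that plateau. Any comparison of storage treatments should also wait until then, since counterbalancing cannot cancel a single drop. To check a weak response, add 1 mM ADP after GDP, which should bring a preparation on the plateau to about twice baseline.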